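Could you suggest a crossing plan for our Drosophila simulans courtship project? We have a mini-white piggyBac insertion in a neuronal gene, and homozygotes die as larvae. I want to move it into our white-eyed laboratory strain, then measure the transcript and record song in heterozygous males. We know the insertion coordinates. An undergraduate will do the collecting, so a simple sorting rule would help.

Most people would collect the reddest females and confirm lethality at the end. If the chromosome hides another lethal insertion, that can discard a paler intended allele and still pass the check. Have your student found a line from every shade seen among age-matched females. After breeding, genotype the founders with primers spanning the piggyBac–gene boundary. Backcross positives until only one pigmented shade appears, then genotype again. Trust that band over expression, which may drop only slightly in real carriers and even rise in the wrong line. How often stocks hide extra insertions is uncertain.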